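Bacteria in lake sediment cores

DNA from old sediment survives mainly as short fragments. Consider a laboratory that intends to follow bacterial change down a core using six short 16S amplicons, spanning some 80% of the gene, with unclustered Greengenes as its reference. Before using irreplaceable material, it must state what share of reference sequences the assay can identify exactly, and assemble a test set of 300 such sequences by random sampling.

The customary estimate reasons that reading most of the gene should identify most sequences. This overlooks crowding in the reference, where a single neighbour differing only outside the reads makes an entry ambiguous. Six such regions leave about three fifths of entries non-unique, even without sequencing errors. V4 alone leaves about four fifths. These proportions are known for only one panel and database, so measure them as follows.

1. Prepare the reference. Expand entries with up to three ambiguous bases, discard those with more, and retain distinct sequences.
2. Run in silico PCR on every entry, permitting about two mismatches per primer. Keep the bases the reads will cover, excluding primers.
3. Group entries that are identical in all regions, recording non-amplification as a separate state.
4. Calculate p, the fraction of all entries that amplify and form a group of one. Repeat while adding regions to see what each contributes.
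5. Draw the smallest N for which Np − 2.33√(Np(1−p)) ≥ 300, giving 99% assurance. At p = 0.39 this is about 855. If p has not been counted, 0.35 and about 960 draws are more prudent, because the formula does not allow for error in p.
6. Verify uniqueness against the entire reference, and compare the yield with Np.
7. For profiling, assign reads to regions by primer and estimate a single abundance vector from all regions by maximum likelihood. Report inseparable sequences together.
8. On a mock community, check precision, recall and each organism's ambiguity, exp(−Σ q ln q), where q denotes the normalised frequencies of its candidate sequences.

Combining regions can reduce ambiguity enormously while still leaving many candidates, so a large reduction should never be reported as exact identification. Clustering the reference should raise p, whereas shorter reads or retained duplicates lower it. If genus names would answer the ecological question, one region is often enough.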